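Dear Mara,

Whatever we leave behind in preparing a sample may hold the very thing we want. Anatomists who flatten a retina for counting lose some of its rim. The cells there are sparse, so the remaining tissue gives too high a density and too low a total, however carefully they count.

Crab physiologists have it worse. One molting hormone sits in small patches of a fragile storage organ, and those patches easily tear away during dissection. The organ then seems to have released its hormone. In both cases, a handling loss passes for biology. Now to your question.

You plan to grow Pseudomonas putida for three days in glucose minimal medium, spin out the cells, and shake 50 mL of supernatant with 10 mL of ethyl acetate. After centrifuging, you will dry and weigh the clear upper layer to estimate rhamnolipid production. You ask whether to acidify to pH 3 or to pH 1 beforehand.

You too will keep one portion and let it speak for the whole, so anything lodged elsewhere will count as never made. Your torn-off tissue is the interphase, a layer between the liquids that survives centrifugation and probably consists of proteins that trap product. If it is heavy, your strain will look poor.

Choose pH 3. No analogy could tell you this, but in this system the interphase is slight there, heavy at pH 1, and grows again toward neutrality. Correct any overshoot with NaOH before adding solvent. Over 98% of the rhamnolipid can leave the water at either pH, so depleted water proves little. Measure the starting supernatant and the organic phase by HPLC, multiply each concentration by its measured volume, and divide the organic mass by the starting mass.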